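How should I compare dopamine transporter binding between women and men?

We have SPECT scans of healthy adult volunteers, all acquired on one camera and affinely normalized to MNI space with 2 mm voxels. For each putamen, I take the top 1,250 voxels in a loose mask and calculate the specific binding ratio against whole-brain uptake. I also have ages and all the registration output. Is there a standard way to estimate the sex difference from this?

Most people would regress those ratios on sex and age, but that would count a head-size artifact as biology. Women have smaller heads on average, and striatal volume rises only with about the 0.4 power of intracranial volume. After affine normalization, their striata tend to occupy more voxels, so your top 1,250 form a more selective, hotter sample.

Redo the extraction first. From each native-to-template matrix A, calculate DET = |det(A[:3,:3])|. Strip out voxel-size scaling, and invert the matrix if your software stores the reverse mapping. Smaller heads must give bigger values. Now average the top round(1250 × DET^0.6) voxels, which tracks the normalized striatum's size. That means about 1,320 at DET = 1.1 and 1,720 at DET = 1.7, so check that your masks have room. Divide by reference uptake, subtract one, and fit your regression.

Support for this adjustment comes from diagnostic use, and some head-size dependence usually survives. Inspect the ratio against DET within each sex, before and after, and be cautious about any small remaining sex difference.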